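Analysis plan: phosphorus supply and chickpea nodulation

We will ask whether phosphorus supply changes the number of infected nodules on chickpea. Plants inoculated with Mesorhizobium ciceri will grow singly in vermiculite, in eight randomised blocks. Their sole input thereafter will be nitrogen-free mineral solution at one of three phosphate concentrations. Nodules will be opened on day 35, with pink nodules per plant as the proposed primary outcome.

We will halve every nodule and score its fresh interior against one colour card, with the scorer blind to treatment. Pink or red will count as infected. That reading would be unsafe in chickpea watered with the cytokinin benzylaminopurine, where uninfected pseudonodules also appear pink to the eye once mature. These plants receive only inoculant and minerals, so the usual interpretation applies and no stained sections are needed.

White and green nodules will be tallied separately, since they may be immature, ineffective or senescent. We will harvest one block at a time so that delays affect all treatments equally.

The plant will be the unit of analysis. Pink counts will be fitted by negative binomial regression, with phosphate level and block as factors, and plants without nodules will be retained as zeros. We will report ratios of mean counts relative to the lowest phosphate level, with 95% confidence intervals. Total nodule number and shoot dry mass will be secondary outcomes.

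Pink nodules per plant will stand as the primary outcome.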